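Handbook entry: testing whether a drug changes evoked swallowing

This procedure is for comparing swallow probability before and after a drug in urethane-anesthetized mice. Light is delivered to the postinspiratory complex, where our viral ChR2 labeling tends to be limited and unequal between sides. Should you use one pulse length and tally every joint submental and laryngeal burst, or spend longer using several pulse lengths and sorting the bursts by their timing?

Take the second option. These mice can give a reversed swallow lookalike, so a simple tally could stay level even if the drug reduced true swallows.

1. Give 0.1 cc of water orally before dosing. This shows normal peak order in any mouse that swallows it.
2. In each condition, deliver 25 bilateral pulses each of 40, 80, 120, 160 and 200 ms, at 0.75 mW per laser and random respiratory phases. A single length cannot reveal whether a response tracks the light.
3. Subtract submental peak time from laryngeal peak time. The result is positive for swallows and negative for the lookalike.
4. Plot burst duration against pulse length. Swallows keep their duration and outlast short pulses, whereas the lookalike lengthens.
5. Keep small events that pass both tests. Light-evoked swallows are roughly a third briefer than water swallows and can be weaker.
6. Calculate the drug effect from confirmed swallows alone, so that the comparison concerns one behavior. Tabulate reversed, lengthening responses separately as ambiguous, both before and after dosing.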